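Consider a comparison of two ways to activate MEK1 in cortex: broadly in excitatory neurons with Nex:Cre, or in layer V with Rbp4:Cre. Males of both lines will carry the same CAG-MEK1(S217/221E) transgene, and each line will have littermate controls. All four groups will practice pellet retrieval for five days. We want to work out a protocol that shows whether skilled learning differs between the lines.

Put all four groups on a fast of only 2-4 hours before one daily 5-minute session. This choice follows from how the scores are produced.

First, retrievals depend on motivation and health as well as skill. Feeding the lines differently would confound driver with hunger, so they need one schedule.

Second, that schedule must suit the more vulnerable line. Nex:Cre mutants can be tested under standard mild restriction. Rbp4:Cre mutants can sicken and die under it, judging from informal experience alone. Rbp4:Cre also recombines in the liver, and these mutants have enlarged livers, though what kills them is undetermined.

Third, the schedule must permit learning. Rbp4:Cre mutants and controls do learn over five days with the short fast, so it costs little, even though its effect on mortality is unknown.

Before training, fix humane endpoints and track weight, condition and survival in freely fed animals of the intended age. Start healthy mice at 2 hours. Keep the shared schedule if they maintain weight, look well and reach enough to score, and stop fasting the mutants if illness appears.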